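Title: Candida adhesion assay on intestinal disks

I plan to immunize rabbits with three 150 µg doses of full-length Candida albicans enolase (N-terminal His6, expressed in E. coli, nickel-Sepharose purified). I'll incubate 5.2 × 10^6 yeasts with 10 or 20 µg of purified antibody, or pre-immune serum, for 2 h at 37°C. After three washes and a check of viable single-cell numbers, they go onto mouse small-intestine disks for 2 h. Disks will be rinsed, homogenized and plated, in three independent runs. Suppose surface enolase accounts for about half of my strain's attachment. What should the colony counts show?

I start with what antibody blocking followed by plating assumes, as it does for bacteria: the target is accessible, each colony represents a comparable unit, and pretreatment otherwise leaves the cells alike. Surface enolase is accessible by the premise, and 10 µg of IgG supplies roughly eight million molecules per yeast, ample even if only a modest fraction is specific. Yeasts can agglutinate, but the viable single-cell check would reveal clumping or killing large enough to halve the input.

Could antibodies against the His6 tag block something else? They would need to recognize exposed histidine runs on proteins responsible for substantial attachment. The tag is tiny beside roughly 440 residues of immunogenic enolase, and scattered histidines are poor substitutes for it, so I expect little effect.

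Candida can also change shape, and serum at 37°C induces adhesive germ tubes. Several percent serum could inflate the control, but a matching 10–20 µg of serum protein is only about 0.2–0.3 µL, a much weaker stimulus in an ordinary incubation volume. I would keep it that dilute, or use its IgG fraction, and note morphology during the existing cell check.

I therefore expect fewer colonies with anti-enolase, approaching half the pre-immune count if blocking is nearly complete. As rough estimates, 20 µg should leave 50–60% of control, and 10 µg the same or somewhat more, depending on saturation. Counts should level off near half because the other adhesins still work.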